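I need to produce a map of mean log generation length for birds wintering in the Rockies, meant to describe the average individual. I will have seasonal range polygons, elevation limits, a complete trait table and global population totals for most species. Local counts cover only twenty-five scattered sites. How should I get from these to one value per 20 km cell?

The target calls for local weights, and nearly everywhere I could only guess at them. Leaving weights out shifts a mean only if they covary with the values. Guessing at them can shift it whether they do or not.

My guess would be population divided by range area. But within winter bird communities, long-lived species are on the whole neither commoner nor rarer than short-lived ones. There is hardly any bias to cure, and I would probably let a few globally numerous birds dictate valleys where they are scarce. I could then mistake their range edges for changes in community life history.

So I'll start with equal species weights, which usually match individual-based ground means at least as well. I'll clip the winter ranges by elevation, overlay an equal-area grid, and give each of a cell's S species weight 1/S, keeping those with no population total. Within each count site I'll check the correlation of log abundance with the trait. Then I'll regress mapped means on means weighted by effort-corrected counts, recording R² and slope. Population weights go in only if they improve that comparison on the same species.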